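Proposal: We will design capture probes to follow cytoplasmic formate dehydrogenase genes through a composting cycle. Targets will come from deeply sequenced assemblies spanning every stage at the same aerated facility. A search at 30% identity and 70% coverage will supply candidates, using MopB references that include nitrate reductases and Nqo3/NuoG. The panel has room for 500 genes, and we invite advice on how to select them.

Review: One would normally ask whether the probes will miss local variants, but designing them from this facility's own assemblies largely answers that. What needs attention is that the candidates are gathered by general similarity and will be reported as one catalytic function. Proteins often keep their scaffold after evolution has removed the cofactor, and the decisive substitution makes almost no difference to their ranking in a search.

In aerated compost, complex I should be abundant, and its NuoG subunit shares the enzyme's fold and iron-sulfur domains. The natural shortcut would be to keep whatever matches formate dehydrogenase better than it matches NuoG, but a substantial share of those sequences can still be NuoG. Probes against them would work perfectly well, and a bloom of aerobes could then be read as a rise in formate metabolism. The mistake would be built into every sample processed with the panel.

Selection should rest on the metal-ligating residue, examined in all candidates from the top score down. Translate the complete genes without truncating them at selenocysteine codons. Align them alongside characterized enzymes and NuoG, and map the ligand from a solved structure, avoiding the cysteines that hold iron-sulfur clusters. Accept cysteine or selenocysteine at that site, and leave off the panel any sequence that lacks it or cannot be resolved. Check the accepted genes against a tree and, where contigs allow, their neighbors. Then choose 500 that span the diversity of the retained set, and record the fraction excluded before ordering probes.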